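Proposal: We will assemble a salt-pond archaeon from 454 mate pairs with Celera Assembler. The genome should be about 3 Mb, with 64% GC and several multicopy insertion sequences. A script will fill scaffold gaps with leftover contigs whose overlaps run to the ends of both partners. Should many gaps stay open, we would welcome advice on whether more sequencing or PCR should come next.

Review: Your script discards candidates on an all-or-nothing test before anyone sees them. Such tests lose whichever class of true cases lacks the required trait. Immunologists who insist on the marker GL7 when collecting mutated B cells miss one population, probably because maturing cells lose it.

Here the vulnerable class is insertion sequences, and losing them would make sequenced gaps look unsequenced. Newbler collapses such copies into one contig, whose tip often belongs to a single locus and mismatches the rest. I suspect your assembler could do likewise.

Before buying either, search the last 1,000 bases of each flank against all contigs with BLASTN. Keep correctly oriented local hits above 95% identity that extend into the gap, even with an unaligned tip. If my suspicion is right, those tips should match flanks elsewhere. In that case, trim them, retain the unique flank's sequence, and merge with each overlap counted once.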